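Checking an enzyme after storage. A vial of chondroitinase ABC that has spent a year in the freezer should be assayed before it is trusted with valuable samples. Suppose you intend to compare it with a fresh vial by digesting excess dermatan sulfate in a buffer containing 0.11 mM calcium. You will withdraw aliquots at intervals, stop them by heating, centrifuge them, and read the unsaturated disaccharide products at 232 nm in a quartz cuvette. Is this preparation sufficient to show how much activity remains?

It is sufficient. Digests of this composition need additional handling when they are destined for LC-MS on an amide column. Practical experience, though no side-by-side trial, is that the column loses separation relatively quickly unless EDTA is added. Here the products are measured together in a cuvette. Whether EDTA acts on calcium or on metals in the chromatograph, this assay has no column to protect and no separation to lose. It also involves neither a filter plate to shed polymers nor an electrospray signal for them to suppress.

Start both reactions with the same nominal amount of enzyme, at the same temperature and substrate concentration. Heat each timed aliquot at 95 °C for 10 minutes, spin down any precipitate, and read the cooled supernatant against a blank made with heat-inactivated enzyme. Each cleavage creates a double bond that absorbs at 232 nm, so the early, linear rise in absorbance is proportional to activity.

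Use the heat stop as planned, and report the percentage of activity remaining as 100 × (initial slope for the stored vial ÷ initial slope for the fresh vial).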